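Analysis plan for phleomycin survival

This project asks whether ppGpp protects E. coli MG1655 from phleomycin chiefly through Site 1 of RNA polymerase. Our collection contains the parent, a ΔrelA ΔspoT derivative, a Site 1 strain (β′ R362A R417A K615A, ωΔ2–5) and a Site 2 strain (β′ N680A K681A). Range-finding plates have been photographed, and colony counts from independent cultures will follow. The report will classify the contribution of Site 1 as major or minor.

The classification will rest on an additional strain, β′ K615A I619A D622A Q623A with ω unchanged. Our existing Site 1 allele derives from low-resolution structures and chiefly disrupts phosphate contacts. It leaves guanine recognition largely intact, and its mild sensitivity could wrongly earn the site a verdict of minor.

First, we will tabulate base, sugar and phosphate contacts in the elongation complex and record which ones each allele spares. The added strain loses packing against guanine, recognition of its pairing edge and one backbone contact.

Second, we will require evidence of inactivation. Elongation complexes from the parent and both Site 1 strains will be titrated against 0.1 µM radiolabeled ppGpp. Nitrocellulose spots will be fitted to fraction bound = Bmax × C/(Kd + C), with C denoting complex concentration. Parental Kd should be around 17 µM, and pocket-mutant binding should be too weak to fit. Estimates will be approximate because precipitation can occur beyond 12.5 µM. This also tests the unconfirmed idea that the older allele retains binding.

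Third, survival at each dose will be calculated as treated divided by untreated colony-forming units and plotted logarithmically. We expect the pocket mutant to lie near ΔrelA ΔspoT. Fold differences will come from counts, since spots are too coarse.

Fourth, because the mutant polymerase is intrinsically a little faster and pauses less, we will combine it with ΔrelA ΔspoT. Added sensitivity at doses with countable survivors would prevent us from attributing its phenotype solely to lost binding.

Fifth, we will verify loss of ppGpp-enhanced pausing in single-round transcription, with preserved growth without amino acids and starvation-induced rRNA repression. The Site 2 strain should show starvation defects and normal survival. Supporting ultraviolet repair measurements will fall within 40 minutes, before mutants catch up.

Near-null sensitivity with satisfactory controls will count as major. A verdict of minor will require verified loss of binding. Neither verdict will extend to untested agents such as mitomycin C.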